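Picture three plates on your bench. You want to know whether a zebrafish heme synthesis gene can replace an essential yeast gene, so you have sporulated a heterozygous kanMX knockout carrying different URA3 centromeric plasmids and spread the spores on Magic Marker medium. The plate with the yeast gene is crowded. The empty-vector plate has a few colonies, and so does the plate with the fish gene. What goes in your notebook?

Notice that the empty-vector plate has colonies on it. That is background, and a few weakly rescued cells would look just the same. The crowded plate tells you only that you can see strong rescue. Plating can miss something like a third of real rescues, sometimes even by yeast's own gene.

So you dissect tetrads from all three strains, as you would for any plating negative. Use rich medium and give them a week. Start with twenty, and continue until about fifteen wild-type spores have the plasmid.

Two survivors per tetrad need no help. Now, is there a third, even a speck? Replica-plate them all. If it resists G418, grows without uracil, and fails on 5-FOA, it carries the deletion and needs the plasmid. See that repeatedly, and you write "complements", with "partial" if it consistently trails the native rescues. Never see it, and you write "does not complement". But if the yeast gene fails, or empty-vector deletion spores grow, write "unresolved".

My one-third is a rough figure, and labs disagree, so log both assays separately and test it yourselves.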